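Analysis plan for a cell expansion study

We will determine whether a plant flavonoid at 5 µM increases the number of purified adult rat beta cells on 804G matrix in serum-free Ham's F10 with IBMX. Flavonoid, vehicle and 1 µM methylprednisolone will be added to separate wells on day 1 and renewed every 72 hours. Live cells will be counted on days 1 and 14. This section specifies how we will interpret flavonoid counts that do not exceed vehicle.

A negative would be inconclusive if dosing began late, since these cells lose their proliferative response to methylprednisolone by day 6 in culture. All treatments here begin on day 1, so that concern does not apply and no comparison of starting dates is needed. We will divide each well's final count by its initial count and compare groups. Expansion in the methylprednisolone wells, expected to be around 1.5-fold, will show that the cells could divide and the assay could detect it. With that control satisfied, we will report a flat flavonoid result as no expansion at 5 µM.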